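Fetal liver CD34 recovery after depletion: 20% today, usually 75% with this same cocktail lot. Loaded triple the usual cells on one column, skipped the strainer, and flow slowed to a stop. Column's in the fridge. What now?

Your missing cells are probably trapped in the column, which clogged from the overload and unstrained clumps. Try recovering them now, because viability will fall overnight.

1. Keep the cells you've already collected on ice, separate from anything you rescue.
2. Take the column off the magnet, pipette off and save any liquid above the bed, then add cold buffer (5 mL for an LS, about 3 mL for an LD) and plunge into a fresh tube. Repeat two or three times.
3. Spin the rescued material at 300 g for 10 minutes. If it's stringy or clumpy, give it about 100 µg/mL DNase I for 10 to 15 minutes at room temperature, in EDTA-free medium containing calcium and magnesium.
4. Wash into separation buffer, strain at 30 to 40 µm, and count. Stain a little of each fraction for CD34 and viability to see where the cells went.
5. The flush also contains the labelled lineage cells, so deplete it again across at least three fresh columns at your usual load. The beads should still be attached, but relabel if you didn't scale the reagents for triple the cells.

Check purity and viability before pooling. If the rescue is poor, use your original 20% for the most important experiment and make up the rest from frozen stock. Next time, strain immediately before loading.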